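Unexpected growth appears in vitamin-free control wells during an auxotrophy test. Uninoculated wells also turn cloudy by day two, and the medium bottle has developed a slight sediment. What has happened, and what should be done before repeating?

The medium is almost certainly contaminated, given the cloudy uninoculated wells and sediment in the bottle. This run can't be interpreted, because a contaminant can both produce turbidity and supply the missing vitamin.

1. Examine the sediment and a cloudy blank by phase contrast, and plate both on rich agar at room and assay temperatures for up to five days. Cells or colonies confirm contamination. Crystals with clean plates suggest precipitation, usually cured by adding separately sterilised calcium, magnesium and iron after cooling.
2. Autoclave and discard the bottle and assay plates.
3. Replace or sterility-test the stocks, especially sugars, amino acids and vitamins. Don't refilter contaminated solutions, since released vitamins pass through.
4. Make fresh medium in clean, well-rinsed vessels, sterilise it and store single-use aliquots. Incubate one for three days, both as made and with vitamins added, to check that it stays clear.
5. Restreak your strain from frozen stock, check purity, wash the cells twice and deplete their reserves with a passage in vitamin-free medium, since washing leaves internal stores intact. If that yields too few viable cells, preculture with a growth-limiting amount of the vitamin and wash again.

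Repeat with a starting OD of about 0.01, including uninoculated and vitamin-supplemented controls. If the blanks stay clear but the vitamin-free wells still grow, subculture them two or three times. Growth from carryover will fade, whereas a prototroph will keep growing.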